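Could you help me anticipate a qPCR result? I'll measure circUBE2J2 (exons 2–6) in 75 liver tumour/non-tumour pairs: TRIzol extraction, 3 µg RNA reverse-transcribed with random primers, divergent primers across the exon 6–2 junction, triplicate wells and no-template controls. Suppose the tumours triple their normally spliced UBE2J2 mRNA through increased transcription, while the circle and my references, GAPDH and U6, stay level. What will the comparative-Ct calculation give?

What matters is which molecules your primers can amplify. On normally spliced UBE2J2 mRNA, the divergent primers face away from each other and give no exponential product. They face each other only when exon 6 is joined to exon 2, as in the circle. Tripling the linear message therefore adds no target, and one transcript is far too small a share of 3 µg of RNA to compete appreciably for random primers or reverse transcriptase. Increased transcription could in principle make more circle too, but you have specified that its level stays constant.

The circle's Ct should thus be the same in tumour and matched tissue, apart from loading differences that GAPDH and U6 will correct. With both references steady, ΔCt is unchanged and ΔΔCt is about zero.

The calculation will give a tumour-to-non-tumour ratio of about 1 with either reference, with individual pairs scattered around that value, correctly showing no change in circUBE2J2.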